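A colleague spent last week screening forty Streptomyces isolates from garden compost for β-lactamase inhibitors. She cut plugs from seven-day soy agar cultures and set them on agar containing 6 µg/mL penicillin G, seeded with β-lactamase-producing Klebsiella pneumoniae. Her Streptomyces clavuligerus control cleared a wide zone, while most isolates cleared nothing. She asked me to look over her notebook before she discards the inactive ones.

Retest the negatives on matched plates containing 0, 6 and 60 µg/mL penicillin G before discarding anything. The usual dose suits strong clavulanic acid producers but can miss weaker activity, probably because partly inhibited enzyme still copes with so little penicillin. Her control is a strong producer, so it cannot expose this gap. Check that the lawn stays confluent at 60 µg/mL and sterile plugs leave no zone. Clearing only at 60 suggests a weaker or scarcer inhibitor, whereas clearing without penicillin indicates an antibiotic. Record isolates blank throughout as "not detected."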